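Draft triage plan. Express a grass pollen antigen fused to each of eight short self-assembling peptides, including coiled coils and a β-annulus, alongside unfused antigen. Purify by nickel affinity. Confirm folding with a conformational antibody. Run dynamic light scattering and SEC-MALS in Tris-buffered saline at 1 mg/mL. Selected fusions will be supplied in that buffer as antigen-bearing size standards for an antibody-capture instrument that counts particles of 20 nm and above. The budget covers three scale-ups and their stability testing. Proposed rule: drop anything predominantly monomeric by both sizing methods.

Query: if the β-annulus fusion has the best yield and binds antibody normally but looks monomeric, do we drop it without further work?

My first concern is whether a fusion capable of assembly could look monomeric. β-annulus assembly depends on concentration, and 1 mg/mL is only about 30 µM for a fusion of roughly 30 kDa. That could be below its assembly threshold, especially with an antigen crowding the peptide. A negative result therefore wouldn't show that it can never form particles.

Could both methods miss particles that are actually in this sample? SEC dilutes the material and can dissociate weak assemblies or retain large ones. Dynamic light scattering involves no column, however, and strongly favors large species. If an appreciable fraction of the protein formed particles of 20 nm or more, they should dominate the scattering. Agreement between the methods makes a hidden, useful population unlikely under the tested conditions.

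Would assembly under other conditions help this project? A higher concentration or a different buffer might produce shells, but the product must be a dependable size standard in this same Tris-buffered saline. Particle counting by antibody capture generally uses much more dilute samples, which would push a reversible assembly further toward monomer. Local crowding on the capture surface might create countable clusters, but those would have no independently established size. Crosslinking might rescue the construct, although that would be a separate development project competing for a budget that covers only three candidates.

The favorable results don't change my assessment. Normal antibody binding shows that the epitope is folded, as it would be in unfused antigen, and high yield says nothing about assembly. Abundant, well-folded monomer could even occupy capture sites while remaining too small to count.

Yes, I would drop it without further work, and I'm confident in that choice for this application. I'd record it as predominantly monomeric at 1 mg/mL in this buffer and reserve the scale-ups for fusions that already form suitably sized particles.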